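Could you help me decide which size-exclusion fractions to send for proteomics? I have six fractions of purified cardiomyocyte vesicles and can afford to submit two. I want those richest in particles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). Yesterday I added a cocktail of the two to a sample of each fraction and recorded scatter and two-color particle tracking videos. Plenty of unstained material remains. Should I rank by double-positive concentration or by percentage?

Restain before you rank. ConA in a cocktail can leave MitoLite almost undetectable, even though they label different things. Either ranking could then mostly reflect noise.

1. Take 10 µL of each fraction at about 1 × 10¹⁰ particles/mL and add 1 µL of titrated MitoLite. Keep it dark at room temperature. Try an hour, since the ideal head start is unknown.
2. Without washing, add 1 µL of titrated ConA. At two hours overall, bring to 1 mL with PBS and record.
3. Run matched single stains alongside. Express each color's concentration relative to scatter, then divide the dual-stain value by the single-stain value. MitoLite may still lose up to about a third, though that estimate rests on little evidence.
4. If losses exceed the spread between replicates, extend the head start or lower ConA. Uneven losses could swap closely ranked fractions.
5. Now rank by double positives per scatter particle, since you want enrichment. Also report them as a share of each color, and use dilution-corrected concentrations to judge whether you have enough material.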